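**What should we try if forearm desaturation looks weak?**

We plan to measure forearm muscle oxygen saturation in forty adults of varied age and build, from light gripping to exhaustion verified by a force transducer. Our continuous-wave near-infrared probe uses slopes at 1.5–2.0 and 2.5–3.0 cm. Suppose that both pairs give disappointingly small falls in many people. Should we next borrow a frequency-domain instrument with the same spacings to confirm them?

**Best answer**

Poor effort is the obvious suspect, but your transducer will already have verified exhaustion.

Notice that all the proposed readings take much the same route into the arm. Changing the analysis cannot uncover a distortion that enters before the analyses diverge. Different methods of building evolutionary trees will agree on the wrong bacterial genus if all are fed one faulty sequence alignment.

Your common input is light that has sampled fat along with muscle. On the thigh, thicker fat goes with smaller falls on both instrument types, probably because its steadier saturation dilutes the muscle's change. Taking slopes cancels thin pigment but leaves this mixing. I'd suspect the same on the forearm, although that needs checking. You could end up twice confirming a weak response in normally responding muscle.

Neither matching pairs nor matching instruments would clear the fat, even in your slimmest volunteers. Before borrowing anything, measure its thickness at each person's probe site, and regress each pair's fall on it. Then compare total hemoglobin between pairs. Muscle holds more than fat, so layering should make the longer pair read higher. If falls decline with thickness, check whether sex or fitness accounts for the trend, and include thickness in any comparison between people.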